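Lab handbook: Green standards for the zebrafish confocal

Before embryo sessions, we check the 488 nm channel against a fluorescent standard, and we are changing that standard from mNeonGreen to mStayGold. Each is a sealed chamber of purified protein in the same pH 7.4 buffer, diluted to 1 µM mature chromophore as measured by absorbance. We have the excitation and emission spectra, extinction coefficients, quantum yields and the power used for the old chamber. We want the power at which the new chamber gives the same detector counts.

Published brightness misleads when an animal has to make the protein. In day-old zebrafish expressing membrane-targeted, codon-optimised mRNA, mStayGold only equals mNeonGreen, while StayGold-E138D and mBaoJin are dimmer, so power there must come from reference-normalised embryo measurements. These chambers hold purified protein at equal mature chromophore concentrations, which is the condition that the published constants describe. The ordinary calculation therefore applies.

1. Multiply each peak extinction coefficient by the fraction of peak excitation at 488 nm, because the laser excites the two proteins with different efficiency.
2. Multiply by the quantum yield and by the fraction of emission inside the detection window. This gives the expected relative signal, S.
3. Set the new power to old power × S(mNeonGreen)/S(mStayGold), since signal is proportional to power below saturation. Accept a lower value if that is the result.
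4. Image the chamber at the usual depth, gain and scan settings, and subtract background to confirm the counts.
5. Log this as the power for the standard chamber, so that later instrument checks are comparable.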